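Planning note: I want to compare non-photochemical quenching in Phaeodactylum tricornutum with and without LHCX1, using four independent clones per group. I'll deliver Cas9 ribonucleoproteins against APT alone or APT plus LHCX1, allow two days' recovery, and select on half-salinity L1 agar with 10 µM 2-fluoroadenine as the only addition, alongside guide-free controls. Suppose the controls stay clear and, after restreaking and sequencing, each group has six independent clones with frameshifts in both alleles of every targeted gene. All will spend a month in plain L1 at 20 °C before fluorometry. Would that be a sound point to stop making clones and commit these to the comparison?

The first concern is whether the selection leaves cells that can grow normally without a supplement. Some counterselectable markers create auxotrophs, as loss of UMP synthase does for uracil. APT, however, only salvages adenine. Its loss prevents conversion of 2-fluoroadenine into a toxic nucleotide while leaving de novo purine synthesis intact, so neither the plates nor plain L1 need added adenine. Any subtler cost of losing salvage is shared by both groups, since the reference clones are also APT knockouts.

Selection must also identify edited cells, and resistance alone says nothing certain about LHCX1. Here the clear guide-free plates argue against appreciable background survival, and sequencing establishes the genotype directly. Primary colonies can be mosaic, and a diploid can retain a working allele, but restreaking and finding frameshifts in both alleles address those possibilities. Ribonucleoproteins are short-lived, so there is no persistent Cas9 to continue editing during culture.

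Off-target changes or damage from delivery could alter quenching in an individual clone. Four independent clones per group make such accidents unlikely to mimic a consistent effect, and six provide two spares. Repeated cutting of another LHCX gene would be shared across clones, but would require a close match to the guide, which ordinary guide design excludes. Any compensation by intact paralogues is part of the response to losing LHCX1.

Finally, quenching depends on recent growth conditions, so stress from half salinity or the drug could matter in freshly picked colonies. A month in common medium at 20 °C allows many generations, ample to dilute the drug and replace the photosynthetic apparatus.

None of these leaves a risk that more clones would usefully reduce. This is a sound point to stop and commit them to the comparison as planned.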